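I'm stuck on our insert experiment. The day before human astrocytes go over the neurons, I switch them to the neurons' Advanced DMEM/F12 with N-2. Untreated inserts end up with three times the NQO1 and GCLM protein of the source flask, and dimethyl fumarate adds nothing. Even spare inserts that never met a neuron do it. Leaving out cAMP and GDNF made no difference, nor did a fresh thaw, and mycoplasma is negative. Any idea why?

The medium switch is probably activating Nrf2. Advanced DMEM/F12 with N-2 can do this to human astrocytes without neurons, cAMP or GDNF, leaving dimethyl fumarate nothing to add. Your flask comparison also changes the surface, though, so I'd consider three causes:

- The Advanced base is the likeliest. The responsible ingredient is unknown, so change the base before dropping more supplements. Try Neurobasal with B-27 first, as it tends to leave room for induction. Plain DMEM/F12 with N-2 is a less certain alternative.
- Glutamine may be missing, since Advanced comes without it, as does Neurobasal. If so, add 2 mM GlutaMAX.
- Replating onto inserts may stress the cells, especially if sparse. Seed near confluence and allow three to five days to settle.

Run astrocytes alone on plastic and inserts, each in growth and neuron medium, with and without dimethyl fumarate. Include the two alternative media on plastic, and blot after 24 hours of treatment. Whether the high baseline follows the medium or the surface gives you the culprit. If even growth medium on plastic shows no induction, make fresh dimethyl fumarate, as it hydrolyzes.

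Pick the condition that restores induction, then check that your neurons tolerate it and that induction holds in coculture, remembering that B-27 antioxidants can mask oxidative injury. Failing that, treat the inserts in growth medium, rinse and transfer them just before the challenge.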